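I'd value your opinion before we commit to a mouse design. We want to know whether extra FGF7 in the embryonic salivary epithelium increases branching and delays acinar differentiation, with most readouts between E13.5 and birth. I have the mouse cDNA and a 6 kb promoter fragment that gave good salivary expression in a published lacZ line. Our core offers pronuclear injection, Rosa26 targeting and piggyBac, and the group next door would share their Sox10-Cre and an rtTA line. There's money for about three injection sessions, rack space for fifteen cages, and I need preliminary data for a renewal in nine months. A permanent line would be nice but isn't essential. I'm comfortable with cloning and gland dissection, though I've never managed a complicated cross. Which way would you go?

I'd put Fgf7 directly behind your 6 kb promoter and analyse the injected embryos themselves. Your readouts are prenatal, so you could have data in three to four months without any crosses, even if excess FGF7 kills newborns.

Use piggyBac for its higher yield, and include an intron, IRES-GFP and polyA. Founders are often mosaic, which matters less with a secreted ligand. First check that the published lacZ was epithelial and on by E13.5.

Ask for 150 to 200 zygotes per session. Collect the first at E14.5 for branching and the second at E17.5 for AQP5 and MIST1, keeping the third in reserve. Aim for at least five expressers per stage, with negative littermates as controls. Every founder differs, so photograph both glands, then fix one and use the other for Fgf7 and Etv5 qPCR. Also check other FGF7-responsive organs, such as the lacrimal glands and each lung lobe, for GFP and overgrowth, and keep them. Your promoter may prove specific, but FGF7 could preserve cells that normally use it only faintly and briefly, which the lacZ pattern might not reveal.

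Rosa26 lox-stop-lox Fgf7 is better if the promoter disappoints or you need reproducible expression, but it would consume most of your nine months. Sox10-Cre also recombines in neural crest derivatives, muddying an epithelial claim. The rtTA route suits later timing questions, provided it expresses in the gland. I'd propose those in the renewal.

While cloning, culture E13.5 glands with and without about 100 ng/ml FGF7 for a backup figure within weeks.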